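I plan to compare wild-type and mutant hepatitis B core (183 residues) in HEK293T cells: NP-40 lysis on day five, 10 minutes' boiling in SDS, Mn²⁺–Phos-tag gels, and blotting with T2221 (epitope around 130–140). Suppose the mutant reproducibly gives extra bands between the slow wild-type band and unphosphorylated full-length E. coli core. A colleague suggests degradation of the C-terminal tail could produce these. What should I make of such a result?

The extra bands are most likely full-length core carrying fewer phosphates than the wild type. Tail degradation is a poor explanation for bands confined to that part of the gel.

Phos-tag slows a protein according to its phosphorylation, so heavily phosphorylated wild-type core runs slowly, the E. coli protein marks the position with no phosphate, and partly phosphorylated forms fall between them. Your colleague is right that the arginine-rich tail is susceptible to proteases, and T2221 would still recognise a clipped protein because its epitope lies upstream. However, the tail, roughly residues 150–183, also carries the main phosphorylation sites. Removing it makes the protein smaller and eliminates the Phos-tag retardation, so the product would run ahead of the full-length E. coli standard, outside the interval you describe.

To land within that interval, fragments would have to lose only part of the tail and keep some phosphates. That is possible, but there are cleavage sites all along the tail, so appreciable proteolysis should also yield faster products below the standard. It would also have to affect the mutant reproducibly while sparing identically handled wild type. The same lysates on an ordinary SDS gel, which you would want for total core levels anyway, should confirm a full-length band at about 21 kDa.

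I would read the pattern as reduced, heterogeneous phosphorylation of the mutant, without assigning an exact phosphate number to each band, since mobility also depends on which sites are occupied.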